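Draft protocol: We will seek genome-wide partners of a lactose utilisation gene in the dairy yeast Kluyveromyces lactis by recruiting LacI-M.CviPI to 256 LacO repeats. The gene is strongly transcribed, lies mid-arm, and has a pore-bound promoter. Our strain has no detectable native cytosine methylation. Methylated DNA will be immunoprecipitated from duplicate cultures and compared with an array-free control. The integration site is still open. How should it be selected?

Comments: Native methylation is the usual worry in a new species, but this strain has none detectable.

The target, however, is docked to a large structure. A marking tool attached near a docking point tends to revisit the same few neighbours, because it cannot travel to others. An array beside this promoter could be confined by the pore in that way, and the gene would appear to have hardly any partners.

In Saccharomyces cerevisiae, placing the array within about 3 kb of a pore site cuts distant contacts several-fold or more relative to 6–9 kb, probably by limiting movement. Whether K. lactis behaves likewise is untested, so the design should include the check.

1. Map pore association on both sides of the gene under the intended growth conditions.
2. Put the main array 7–9 kb from the nearest attachment, as a starting guess.
3. Build a companion at 2–3 kb and process it identically.
4. Compare local and distant contacts separately. A placement effect should lower only the companion's distant count.
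5. State the spacing with each result, and don't infer that partners are scarce from the close array alone.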